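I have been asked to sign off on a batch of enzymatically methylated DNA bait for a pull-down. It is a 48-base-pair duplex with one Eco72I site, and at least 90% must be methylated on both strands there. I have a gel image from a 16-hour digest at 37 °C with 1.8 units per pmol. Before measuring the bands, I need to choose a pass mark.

Eco72I cuts only about half of hemimethylated DNA under these conditions, whichever strand is modified, while cutting all unmethylated DNA and sparing fully methylated DNA. My intact band could therefore hide unfinished bait, and allowing 10% cleavage could pass a batch that is 20% incomplete.

My limit should be 10% times h, the fraction of hemimethylated DNA cut, so about 5%. That half is rough, and neither unit arithmetic nor the methyl's proximity to the cut predicts it. I'll measure h on both synthetic hemimethylated duplexes, alongside unmethylated and fully methylated controls.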